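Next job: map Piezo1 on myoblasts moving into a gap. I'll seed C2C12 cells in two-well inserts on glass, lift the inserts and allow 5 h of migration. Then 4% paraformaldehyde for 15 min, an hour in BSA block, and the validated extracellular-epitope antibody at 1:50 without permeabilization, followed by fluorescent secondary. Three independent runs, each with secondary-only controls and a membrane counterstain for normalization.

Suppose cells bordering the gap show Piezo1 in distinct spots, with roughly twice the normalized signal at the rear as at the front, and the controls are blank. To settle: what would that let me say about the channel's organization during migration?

If this map proved wrong despite blank controls, the likeliest step would be fixation and labelling, because secondary-only samples cannot show whether real Piezo1 has moved. Paraformaldehyde leaves some membrane molecules mobile, and primary and secondary antibodies could then gather them into patches. Piezo1, however, is a very large trimer with many sites for crosslinking, so much of it should be held in place. Local changes in spot size or brightness are credible, but a false twofold gradient would require directed movement or selective loss over tens of micrometres, consistently aligned with the gap. Neither fixation nor antibody patching is likely to supply that. Brief live imaging of tagged Piezo1 would be worthwhile if spot size became a claim.

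Geometry could also mislead, since a thick or folded rear contains more membrane per pixel than a flat leading edge. The counterstain largely corrects this, so the residual error is unlikely to reach twofold when regions are drawn within individual cells.

The result would therefore support the conclusion that, after 5 h of migration, surface-accessible Piezo1 in gap-bordering C2C12 cells is punctate and polarized, with roughly twice the labelling per unit membrane at the rear. That polarity probably reflects the living cells. The spots should be called puncta, since a single antibody-decorated trimer and a small cluster can look alike at optical resolution. The images would not establish channels per spot, channel activity, or whether rear enrichment drives migration.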